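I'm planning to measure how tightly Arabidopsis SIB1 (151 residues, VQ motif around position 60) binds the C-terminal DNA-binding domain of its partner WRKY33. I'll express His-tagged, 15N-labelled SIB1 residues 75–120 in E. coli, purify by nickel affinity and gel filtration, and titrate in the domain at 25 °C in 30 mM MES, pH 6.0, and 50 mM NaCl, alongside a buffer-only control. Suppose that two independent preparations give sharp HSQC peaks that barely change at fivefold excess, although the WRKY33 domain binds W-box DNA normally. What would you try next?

Let's follow the binding site from gene to spectrum. Full-length SIB1 has its VQ motif, FxxxVQxLTG, around residue 60, and this is the conserved element VQ proteins use to engage WRKY domains. We clone residues 75–120, so we leave the whole motif behind at the first step. Expression, nickel affinity and gel filtration then give us a clean peptide without its main binding element, and a second preparation repeats the omission.

Could we instead be losing the interaction in the tube? The WRKY33 domain binds DNA, so it is probably folded, and 50 mM salt at pH 6.0 is unlikely to abolish binding. Could the spectrum hide a complex? Substantial binding should shift, broaden or weaken some peaks. Sharp, unchanged peaks fit a free, disordered peptide, and adding more partner would at best reveal weak secondary contacts.

So we next remake SIB1 with the VQ motif and generous flanks on both sides, roughly residues 11–100, or use full-length protein if it behaves. If solubility is poor, we add a cleavable fusion partner and keep the motif. We repeat the titration with matched buffers, expecting shifts or signal loss around the motif, and include a VQ-to-AA mutant to test specificity. We fit a Kd from shifts if exchange is fast, allowing for ligand depletion, or use ITC if peaks broaden away. The present result shows only that residues 75–120 do not bind detectably on their own, and gives us no affinity for SIB1.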